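A digit flashed just before a masking pattern may vanish while another stays visible. When observers sort such digits by two rules, the rule grouping the hidden ones can seem better processed, probably because seeing nothing guides guessing.

Similarly, lung cultures receiving equal nanoparticle doses can appear to differ in transport ability, possibly because one lies under deeper surface liquid, which particles must first cross. Both comparisons let a side characteristic into the score.

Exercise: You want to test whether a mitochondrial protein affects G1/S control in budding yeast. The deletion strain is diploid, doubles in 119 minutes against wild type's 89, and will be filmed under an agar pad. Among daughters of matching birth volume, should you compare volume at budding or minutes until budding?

Solution: An endpoint reached at unequal speeds will differ even when the stopping time doesn't. Growth rate, like digit visibility or liquid depth, is the side characteristic here. It cuts the mutant's log volume gain by about a quarter, so small budding cells would falsely suggest a missing inhibitor.

Compare minutes. Whereas visibility or depth may need equalising, growth rate has little effect on size-matched daughters' G1 duration at doublings of 86–124 minutes. Confirm this using wild type on different carbon sources. Then time at least 100 daughters per strain, and average the differences between mutant and wild-type medians across ten shared birth-size bins.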